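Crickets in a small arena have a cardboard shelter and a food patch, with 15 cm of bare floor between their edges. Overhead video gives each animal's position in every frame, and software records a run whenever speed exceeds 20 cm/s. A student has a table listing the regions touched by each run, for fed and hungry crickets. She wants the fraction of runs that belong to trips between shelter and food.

Suppose speed rises steadily from zero to a peak V and falls steadily to zero, over a total time T. The distance traveled is the triangle's area, D = VT/2.

With cutoff c, each discarded tail lasts cT/(2V) at mean speed c/2. Together the tails cover D(c/V)², so the recorded run covers

L = D[1 − (c/V)²].

For an illustrative V = 25 cm/s and T = 2 s, a 25 cm trip leaves a 9 cm run. That cannot bridge a 15 cm gap, so a real crossing gets labeled as one region or none.

Each missing tail here lasts 0.8 s, which gives the remedy. Add about 1 s of track to both ends of every run, relabel it as shelter, food, both or neither, and calculate each cricket's fraction of "both." Report this beside the original fraction, leaving run counts and speeds unchanged.

Real profiles are not triangles, so check when run-aligned speed regains baseline, and repeat with 0.5 and 2 s. Estimate incidental contacts from equally long run-free windows matched for cricket and starting region.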